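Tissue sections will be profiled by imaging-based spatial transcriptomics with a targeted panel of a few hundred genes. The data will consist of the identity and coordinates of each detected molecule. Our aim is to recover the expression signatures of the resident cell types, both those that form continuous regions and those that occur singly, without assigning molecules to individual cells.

Bin width will be chosen by the number of genes per component, because matching bins to cell diameter can reduce components to single genes. Normalized counts at 10, 20, 30, 40, 60 and 90 µm will undergo independent component analysis with about 100 components. Loadings will be z-scored within components, with |z| ≥ 3 marking a contributor. The fractions having one contributor and at most three will be plotted against width, and the selected width will lie safely above their upturn. We anticipate about 40 µm, where unmixing can still recover isolated cell types through several markers each.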